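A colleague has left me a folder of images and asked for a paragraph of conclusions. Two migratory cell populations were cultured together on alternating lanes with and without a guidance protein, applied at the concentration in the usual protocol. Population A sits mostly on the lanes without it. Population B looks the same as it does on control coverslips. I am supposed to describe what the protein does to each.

My first impulse is to write that A proves the coating worked, so B must ignore it. Yet A proves only that there was enough protein to repel A. If B responds by stopping, it might need considerably more, and until then it would wander as though nothing were there.

So I need another run with the usual concentration and at least five times as much, side by side. Each needs its own control, matched for protein molarity and any clustering antibody. I'll convert soma counts to densities and work out on/(on + off) for A and B individually, looking for a dose at which both depart from 0.5 and the controls don't.

If B gathers on the cue, tracking live cells will help me tell arrest from attraction or stickiness. If B stays even, I'll compare a downstream signal between lanes, since a difference would argue for going higher.

Evidence for that multiplier is sparse, and B may truly be indifferent. For now, my paragraph can say only that B shows no positional preference at this concentration.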